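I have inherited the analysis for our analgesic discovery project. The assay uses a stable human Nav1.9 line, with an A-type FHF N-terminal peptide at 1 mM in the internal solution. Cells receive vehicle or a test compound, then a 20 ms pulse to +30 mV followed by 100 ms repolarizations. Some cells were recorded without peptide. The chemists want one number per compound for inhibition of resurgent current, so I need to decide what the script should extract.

I should extract the early peak after repolarization and subtract only leak from it. Resurgent current in Nav1.9 crests at about 2 ms and fades quickly. The channel also carries a current that climbs for tens of milliseconds and stays on, with or without FHF. That is probably window current, from channels reopening where activation and availability overlap.

If my script searched the entire step, a compound that reduced only this late current could pass as a resurgence inhibitor. Zeroing on the end of the step would also mislead me, since I would remove current that had barely developed at the early peak.

The peptide-free cells can set my cursors. I'll place the first where their tails have mostly gone, trying 4 ms or sooner, and the second before their slow climb. Both then stay fixed, though I'll check that no compound slows the tail into that interval.

Near −85 mV, I'll calculate R = 100 × (largest inward current between cursors)/(peak transient current). Percent inhibition is 100 × (1 − R with compound/R with vehicle). Transient and late amplitudes get their own columns.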